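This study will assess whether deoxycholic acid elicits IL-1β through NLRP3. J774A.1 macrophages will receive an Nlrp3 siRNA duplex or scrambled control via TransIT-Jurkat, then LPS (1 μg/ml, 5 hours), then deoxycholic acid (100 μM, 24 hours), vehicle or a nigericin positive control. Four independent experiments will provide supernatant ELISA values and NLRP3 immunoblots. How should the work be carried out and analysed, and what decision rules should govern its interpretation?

Let's ask what the scrambled control cancels. Both arms share reagent, RNA load and priming, but their seed sequences differ, so off-target silencing remains possible. Nigericin cannot exclude it, because its response would fall either way. However, our duplex would have to substantially suppress another component of IL-1β production, which is much less likely than its intended effect. We can check pro-IL-1β and procaspase-1 in the lysates we already collect.

We should also consider leakage of precursor into the ELISA. At 100 μM, deoxycholic acid is well below its millimolar micellar range, so wholesale detergent lysis is unlikely.

We can therefore proceed, transfecting 24–48 hours before LPS, matching vehicle, and giving nigericin for about an hour at 10 μM. We blot NLRP3 after priming, since LPS induces it, and test the siRNA-by-treatment interaction with experiment as a block. If deoxycholic acid raises IL-1β, and knockdown of roughly 70% or more blunts both that rise and the nigericin response while sparing precursor levels, we conclude that NLRP3 contributes. Reduced precursors would call for a second duplex. An intact bile acid response despite nigericin suppression favours another pathway, while an intact nigericin response makes a negative result uninformative.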